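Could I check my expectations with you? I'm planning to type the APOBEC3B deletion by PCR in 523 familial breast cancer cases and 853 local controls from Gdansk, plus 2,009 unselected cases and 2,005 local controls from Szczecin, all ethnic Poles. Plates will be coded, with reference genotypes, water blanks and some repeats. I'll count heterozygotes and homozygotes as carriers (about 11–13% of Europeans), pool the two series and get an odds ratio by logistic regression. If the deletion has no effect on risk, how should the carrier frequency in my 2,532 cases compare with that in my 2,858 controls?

I notice first that the centres are unevenly represented, with Gdansk supplying about 21% of your cases and 30% of your controls. Pooling could therefore create a difference if the cities differ in carrier frequency. But the bias is only that nine-point imbalance multiplied by the regional difference. Even 11% in one city against 13% in the other would give about 0.2 percentage points, compared with a sampling standard error of about 0.9. The cities would need to differ by roughly ten points to match that noise, which is implausible for two ethnically Polish populations.

Then I think about what the handling does to the DNA. Extraction residues, storage buffer containing EDTA, or evaporation from plates could weaken the PCR and favour one allele's product. That would matter if it turned heterozygotes into apparent non-carriers more often in one group. A one-point gap would require missing about one carrier in twelve in that group alone. With ordinary germline DNA, such problems mostly produce weak or failed reactions, and your references and repeats should reveal substantial dropout. Carry-over contamination should likewise appear in the water blanks.

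If the deletion has no effect, I expect essentially equal carrier frequencies, around 11–13% in both groups. At 12%, that is about 304 cases and 343 controls, with chance differences usually within 1.7 percentage points. The odds ratio should be near 1, with a 95% confidence interval of roughly 0.85 to 1.18. Including centre in the regression is sensible, but should barely change it.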